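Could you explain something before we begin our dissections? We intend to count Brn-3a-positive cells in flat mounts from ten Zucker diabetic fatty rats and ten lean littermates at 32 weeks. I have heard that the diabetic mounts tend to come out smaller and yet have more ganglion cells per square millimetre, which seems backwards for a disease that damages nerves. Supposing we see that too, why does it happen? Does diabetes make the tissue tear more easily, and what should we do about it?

Diabetic ZDF mounts do tend to be smaller, and a little denser when measured over their own outlines, although the density difference isn't significant at this age.

One part of the explanation is firm. The central and middle retina holds about three to six times as many ganglion cells per unit area as the edge. Any outline that takes in less of the edge therefore gives a higher average, by nearly a fifth if the outer 30% is omitted.

Why the diabetic mounts are smaller is unsettled. They may lose more periphery during dissection, but they could also be smaller retinas, and I wouldn't write that diabetes makes them fragile. Nor should you infer fewer cells from a smaller mount.

Here is how I would proceed.

1. Mark the superior pole of every eye as you dissect it.
2. Score each ora serrata for completeness without knowing the group, then plot the areas by group. Small mounts with unbroken rims suggest smaller eyes or shrinkage, and for those you need total counts or regions scaled to the distance from disc to ora.
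3. Where coverage differs, register all the maps on the optic disc with superior at the top.
4. Close the relief cuts by sorting pixels into 1 µm rings around the disc, arranging each ring by angle from superior and removing the blanks.
5. Find the area that all twenty mounts contain, and average each retina's density inside it.

You will probably set aside about 30% of the combined outline, and a diabetic excess near a tenth should fall to a few percent. That narrowing won't tell you why the mounts were smaller, or prove that the new figure is nearer the true density. Base your comparison on the common area, and publish the whole-mount values next to it.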